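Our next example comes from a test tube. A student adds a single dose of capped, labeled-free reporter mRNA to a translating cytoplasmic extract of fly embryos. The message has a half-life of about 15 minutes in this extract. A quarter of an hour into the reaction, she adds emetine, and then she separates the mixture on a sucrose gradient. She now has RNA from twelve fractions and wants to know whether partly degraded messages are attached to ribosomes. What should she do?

Most of you would simply blot those fractions with probes for each end of the coding region, and you would be right. In growing cells, new transcripts can overwhelm the fragment signal, so we would halt transcription for roughly one half-life before freezing ribosomes. But her reaction received one dose of RNA, and nothing is making more. A transcription inhibitor would have no work to do. She should run the blots and look in the polysome fractions for shorter species that bind only the 3′ probe, the signature of decay proceeding behind ribosomes.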